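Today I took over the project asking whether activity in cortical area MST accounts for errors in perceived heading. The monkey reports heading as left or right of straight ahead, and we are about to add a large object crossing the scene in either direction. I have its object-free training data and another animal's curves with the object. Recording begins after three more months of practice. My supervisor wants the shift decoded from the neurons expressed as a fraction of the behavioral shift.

A rewarded animal's choice curve reflects both what it perceives and where it has learned to place its criterion. That puts my denominator at risk. If three months of practice teach the monkey to correct for the object, the behavioral shift shrinks and the neurons seem to explain too much.

Scoring true heading would teach exactly that. So would random, guaranteed or withheld rewards near straight ahead, because misses at other headings would still cluster on one side. I therefore need rewards tied to perceived heading from the first day with the object.

I'll confirm that object-free performance is steady and unbiased, then keep those trials mixed in as my anchor. My joint model is Pr(right) = λ + (1 − 2λ)Φ((h − P_c − D)/S_c), for heading h, lapse rate λ, cumulative normal Φ and noise S_c. D is one decision bias for all conditions. P_c is the perceptual shift, zero without the object and separate for each crossing direction.

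The other animal supplies initial Gaussian priors for P_c. D gets a Gaussian around zero, and S_c gets gamma priors. Each morning the boundaries start at the prior means, with trialwise updating once every condition has come up. Rightward reports earn juice when h is above P_c's posterior mean, and leftward reports when below. D stays out, so a side habit is still penalized. I'll center headings on the boundaries where I can.

Between days I'll refit the priors hierarchically against settings such as object position, keeping daily variability in the widths. The final P_c estimates become my denominators.

This has seen little testing in animals. I'll first require recovery of known shifts from simulated reward learners, including with priors misplaced by two standard deviations. Then I'll regress daily residuals from a time-independent model on session number, watching for shrinkage. Even without a trend, my fraction depends on unbiased object-free perception, a common D, and the estimator keeping ahead of the monkey's learning.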